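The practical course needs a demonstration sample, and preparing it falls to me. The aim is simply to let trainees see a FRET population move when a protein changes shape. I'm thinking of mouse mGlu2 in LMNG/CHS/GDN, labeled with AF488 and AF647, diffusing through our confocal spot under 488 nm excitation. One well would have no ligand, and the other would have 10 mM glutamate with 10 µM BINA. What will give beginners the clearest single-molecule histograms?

I'll use 1 µM BINA in the activated well. Adding this modulator to detergent-solubilized mGlu2 lifts the background at 488 nm, which makes single molecules harder to spot. The evidence is informal bench observation, but that's enough to choose a dose.

At 1 µM the bursts are distinct, and with saturating glutamate the Venus flytrap domains still reorient fully. The 10 µM recipe belongs with Cy3B or AF546 at 535 nm. Since my donor is AF488, the handout will specify 10 mM glutamate plus 1 µM BINA.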